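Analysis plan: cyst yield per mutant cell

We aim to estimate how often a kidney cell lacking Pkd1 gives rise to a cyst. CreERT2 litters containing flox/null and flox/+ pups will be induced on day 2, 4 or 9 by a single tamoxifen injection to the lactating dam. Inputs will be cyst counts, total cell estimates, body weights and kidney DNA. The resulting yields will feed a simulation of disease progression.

The conventional denominator is an early deletion fraction adjusted for pup size, which could make late cyst yield look at least ten times too low. Apparent deletion can approach a third at day 2 yet be near one in a hundred by day 9. Because those expectations are provisional, we will determine Pkd1 deletion separately for all three days.

We will assay Cre-positive flox/+ pups from several litters, avoiding copy distortion from a rearranged null. The deleted fraction will be 2 × (1 − R/R0), where R is the digital PCR ratio of floxed-region to outside copies and R0 comes from wild type.

Persistent excised circles would shrink this denominator and inflate yield, so a calibrated recombined-junction assay will verify every age. Day 9 input will be sized for 100 positives at 1% deletion or below. Runs will include uninduced and day 2 controls.

Approximate yield will equal cysts divided by the product of cell number and deleted fraction, summarized by litter. We will give no point estimate where deletion is indistinguishable from background.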